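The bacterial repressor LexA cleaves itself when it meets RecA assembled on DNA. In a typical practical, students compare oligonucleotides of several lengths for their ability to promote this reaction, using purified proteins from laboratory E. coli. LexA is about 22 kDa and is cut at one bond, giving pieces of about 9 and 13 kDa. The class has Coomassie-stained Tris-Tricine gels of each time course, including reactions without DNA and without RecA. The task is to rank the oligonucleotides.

Before measuring the loss of a band, ask whether cleaved protein could be hiding in it. That happens when an enzyme removes only the end of a tail. SPRTN activated by a short blunt duplex, for instance, takes about 2 kDa from histone H1, and a dye at the tail's tip is needed to reveal the cut reliably. LexA, however, is cut at a single bond near its middle. Both products run far below the starting protein, so every cleavage reduces the full-length band. Ordinary densitometry of the existing gels is appropriate, and no labeling is needed.

1. Image the gels without saturating the bands, and check against a LexA dilution series that staining is proportional to the amount loaded.
2. Measure the full-length LexA band in each lane and subtract local background. RecA, at about 38 kDa, provides a loading reference in lanes that contain it.
3. Express each measurement as a fraction of the same reaction's starting value.
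4. Verify that the two product bands strengthen as LexA weakens. Their intensities need not match each other, because the fragments bind different amounts of stain.
5. Compare each series with the reactions lacking DNA or RecA. LexA can cleave slowly by itself, especially at alkaline pH, so only cleavage above this background counts as stimulation.
6. Fit the remaining fraction to F(t) = P + (1 − P)exp(−kt), in which P is the final level and k is the rate constant. Inspect the fit for a lag, which could reflect slow RecA assembly.
7. Rank the oligonucleotides by their initial rates, k(1 − P), using replicate reactions to judge whether the differences are meaningful.

If an oligonucleotide leaves the LexA band unchanged and produces no fragments above background, report that it gives no detectable stimulation under these conditions. In this system, an unchanged band can be taken at face value.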